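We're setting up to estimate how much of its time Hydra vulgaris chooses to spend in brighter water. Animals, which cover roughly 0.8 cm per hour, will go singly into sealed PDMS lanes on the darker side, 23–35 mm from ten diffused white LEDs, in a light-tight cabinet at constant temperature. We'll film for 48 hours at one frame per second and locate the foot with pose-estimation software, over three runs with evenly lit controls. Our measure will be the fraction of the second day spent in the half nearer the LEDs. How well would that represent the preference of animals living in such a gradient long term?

Time-in-zone assays were developed for mobile animals such as flies and rodents, which cross an arena many times and soon lose any trace of their starting position. Hydra is much slower, so the question is whether one day provides enough settling time.

The starting positions imply a lane roughly 4–5 cm long. At 0.8 cm per hour, an animal covers about 19 cm on the first day, while the midpoint is only a centimetre or so away. Even for undirected steps of around 5 mm, a rough diffusion estimate gives a relaxation time of 8–13 hours. Attraction to light would shorten that. The dark-side start should therefore lower second-day occupancy by only a few percentage points.

A tendency to leave the release point for the opposite end could imitate attraction. However, it would have to hold animals there throughout the second day, after several lane lengths of travel, and there is no evident mechanism for that. Evenly lit controls with the same starting positions would also expose it.

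The method further assumes a stable internal state. Hunger can strengthen Hydra's attraction to light, so feeding history matters, but two days without food is within an ordinary feeding interval and is unlikely to make the animals abnormal.

The second-day fraction should therefore be a good estimate of sustained preference in this gradient for animals at a comparable feeding state, with at most a slight bias towards the dark side. Time since feeding should be reported, and agreement between hours 24–36 and 36–48 would confirm that occupancy has settled.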